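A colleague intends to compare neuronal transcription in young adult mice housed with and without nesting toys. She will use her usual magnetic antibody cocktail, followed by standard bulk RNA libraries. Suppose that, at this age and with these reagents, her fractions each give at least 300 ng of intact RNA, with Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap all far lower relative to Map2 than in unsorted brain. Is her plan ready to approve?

Most people would reach for the cocktail alone and ordinary libraries, and here they would be right. That combination fails when endothelial cells or oligodendrocytes slip through and imitate expression changes, or when RNA falls below about 100 ng. Because outcomes vary from lab to lab, the thing to check is her own material.

Her marker profile already answers that, showing strong loss of vascular and glial signal, and her RNA is ample. CD31 beads, anti-O4 depletion and low-input preparation would add work with no problem to solve. Approve the plan as written.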